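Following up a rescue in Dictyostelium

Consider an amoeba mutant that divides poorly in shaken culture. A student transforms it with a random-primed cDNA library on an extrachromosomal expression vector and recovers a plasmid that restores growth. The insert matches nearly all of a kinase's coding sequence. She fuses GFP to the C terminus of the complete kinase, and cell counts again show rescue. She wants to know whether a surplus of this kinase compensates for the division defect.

The words "nearly all" deserve attention. If the insert lacks the native stop codon, ribosomes continue into the vector and give the kinase a new tail. The GFP fusion also has an unnatural end. Both may rescue because of that change, while the ordinary kinase does nothing. Empty vector, an immunoblot and a premature stop cannot distinguish these explanations.

Begin by sequencing across both ends of the insert. Look for the native start and stop codons, translate any fusion to its first stop, and list the residues removed and added. Even a small difference makes it a mutant allele.

Next comes the most important experiment. Clone the complete wild-type coding sequence, with its own stop and no tag, into the same vector. A genomic clone would keep its native promoter and 3′ UTR, but for cDNA, use the library's expression signals. Grow these transformants beside those carrying the library plasmid, the GFP fusion and empty vector. Use one batch of medium, since conditions can affect suppression. Comparable rescue by the untagged kinase supports compensation by dosage.

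If it fails, retain the candidate. Reconstruct the exact library variant, and make a full-length kinase with an unrelated tail, keeping the promoter and 3′ UTR identical. When both rescue, an altered terminus matters, but no particular tail is required. When only the library variant rescues, test its deletion and extension separately. When the reconstruction fails, reexamine the rest of the original insert and any regulatory sequences it lacks.

Finally, introduce a known kinase-inactivating substitution into both a rescuing construct and the original plasmid. Lost rescue with undiminished protein shows that catalysis is also needed.

Report precisely which allele works. Evidence for this effect is limited and qualitative, and its frequency and mechanism are unsettled. Some shortened clones behave just like the intact gene, which is why the direct comparison is necessary.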